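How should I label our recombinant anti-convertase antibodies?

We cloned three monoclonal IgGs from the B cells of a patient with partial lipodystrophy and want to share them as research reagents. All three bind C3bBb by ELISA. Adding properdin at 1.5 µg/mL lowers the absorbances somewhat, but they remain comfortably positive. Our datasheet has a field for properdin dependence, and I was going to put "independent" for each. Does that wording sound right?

Best answer: Properdin can reduce the binding of both independent and inhibited antibodies without pushing either below cutoff. The inhibited kind, however, does little or nothing in serum until properdin is removed. Your clones could be either, so list the absorbances and leave the field undetermined until you have tested function.

Spike each clone into pooled normal serum. Assemble convertases on rabbit erythrocytes with C5 blocked, then develop lysis in a separate step. Collect parallel time courses with and without a properdin inhibitor, such as Salp20 at 6.25 µg/mL of undiluted serum. If you include patient sera as references, mix them equally with normal serum to restore C3.

Read each arm once its control has fallen to background, at roughly 30 and 40 minutes with properdin and 50 and 60 minutes without. Divide the mean lysis at those times by that of the matching unspiked pool from the same run. Each arm's cutoff is the mean ratio of healthy donors plus three standard deviations. Look for outlying donors, because healthy people can carry inhibited activity.

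This comparison decides the label. A clone that is active in both arms is independent, one that needs properdin is dependent, and one that needs blockade is inhibited. Confirm in properdin-depleted and normal serum, paying attention to magnitude, since purified inhibited antibodies can stabilize weakly in normal serum.

For supporting evidence, assemble the ELISA convertase with 0, 0.5, 1, 2 and 4 µg/mL properdin, and preferably higher. Subtract each clone's C3b-only signal, divide by its zero-properdin value, and fit a three-parameter logistic curve. Compare the half-maximal inhibitory concentration (IC50) and its confidence interval with those of functionally typed IgG. Inhibited antibodies tend to have lower values, but experience is limited and there are no validated thresholds. Calibrate with purified IgG in your own lab, and let function settle anything intermediate.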